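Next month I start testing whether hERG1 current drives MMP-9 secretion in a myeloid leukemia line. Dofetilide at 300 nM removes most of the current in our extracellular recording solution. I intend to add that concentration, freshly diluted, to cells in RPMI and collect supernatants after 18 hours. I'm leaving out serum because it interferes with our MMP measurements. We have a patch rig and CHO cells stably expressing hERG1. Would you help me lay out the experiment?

Begin at the rig, with dofetilide that has spent time in your RPMI. A blocker's effect in recording solution can shrink substantially in medium within a quarter of an hour, despite fresh dilution and the absence of serum. If that happened here, MMP-9 could stay level simply because the channels kept conducting. Support for this concern comes from a narrow base, and dofetilide may be fine, so measure before changing the dose.

First, make 0.3, 1, 3 and 12 μM solutions. You need one set in fresh recording solution, one in RPMI given 15 minutes at 37°C, and one harvested after 18 hours with leukemia cells at your assay density. Put drug-free solutions through the same handling.

Second, perfuse them onto the CHO cells. Hold at 0 mV for 10 seconds, then step to −120 mV and measure the tail. Conditioning at −70 mV instead should largely eliminate it, which helps confirm that you are measuring hERG1.

Third, once inhibition has settled, compute percentage block as 100 × (1 − tail with dofetilide / tail without it), using the corresponding drug-free solution. A drop in the 15-minute set suggests that the medium acts quickly on the drug's effect. A further drop overnight suggests that drug is being degraded or depleted.

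Fourth, let the 18-hour set determine your top dose. Stay at 300 nM if it still blocks strongly. If it doesn't, extend the secretion series to a concentration that does, and ask whether MMP-9 falls in step with block in RPMI.

Fifth, guard against off-target effects, since hERG blockers at high doses can inhibit EAG channels. An EAG-positive, hERG1-negative line should secrete normally even at your maximum. Also correct for cell number, repeat with a second blocker, and check another secreted protein for a general shutdown.

Finally, if MMP-9 doesn't move, take that as evidence against the current's involvement only where the overnight medium blocked strongly. Otherwise, the question remains open.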